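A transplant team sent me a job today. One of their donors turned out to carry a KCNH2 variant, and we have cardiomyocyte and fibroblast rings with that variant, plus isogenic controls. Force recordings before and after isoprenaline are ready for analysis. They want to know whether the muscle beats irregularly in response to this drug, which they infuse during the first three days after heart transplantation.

Rushing to demand innervated rings would answer the wrong question. When nerves are the suspected trigger, isoprenaline can miss KCNH2-related neuronal hyperactivity. Then I would fuse on variant sympathetic organoids and analyze the first 30 seconds of 30 µM nicotine under 100 nM atropine.

But a newly transplanted heart has lost its sympathetic nerve supply, and the exposure here is circulating isoprenaline itself. Bath application fits. I'll compare rate and interval standard deviation with baseline across genotypes, inspect for extra beats, and report the muscle's drug response.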